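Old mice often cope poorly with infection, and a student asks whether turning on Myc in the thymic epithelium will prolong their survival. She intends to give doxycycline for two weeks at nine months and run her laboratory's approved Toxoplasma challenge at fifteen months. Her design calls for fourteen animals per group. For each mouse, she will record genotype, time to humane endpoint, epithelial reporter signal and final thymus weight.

The customary analysis compares all transgenics with littermates, but it understates protection because only around one induced mouse in three regrows its thymus.

**1. Could her records identify those mice afterward?**

They could not do so reliably. Responders and nonresponders share a genotype and show similar reporter signals. Infection shrinks the thymus within days, so final weight can conceal earlier regrowth.

**2. What should she measure instead?**

She should measure thymic volume by ultrasound shortly before infection. To interpret it, she first regresses thymic cell counts on scanned volumes from uninfected young, aged and induced animals. She then fixes a threshold, for example the volume matching 150% of mean aged-control cellularity.

**3. How should she size and analyze the experiment?**

Fourteen responders call for at least 42 induced mice, plus a margin for chance and deaths. Evidence for that rate is slim, so she should scan a pilot batch. She compares enlarged mice separately with unenlarged transgenics and treated littermates, keeping young controls for reference. She also checks baseline health and reports the response fraction and pooled result.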